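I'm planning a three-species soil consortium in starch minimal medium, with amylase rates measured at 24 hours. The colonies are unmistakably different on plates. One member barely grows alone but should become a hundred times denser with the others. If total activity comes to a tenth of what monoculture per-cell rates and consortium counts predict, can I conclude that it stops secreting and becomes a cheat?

Misassigned colonies would be most people's worry, but yours are easily told apart. More troubling is that a yield measured in a sparse population is being applied to a crowded one. Where output approaches a maximum, each individual's share shrinks as numbers rise, even without other species present.

Your rescued member is credited with a hundredfold more amylase, although its activity may saturate far sooner. That inflated expectation could account for all the apparent cheating.

Replace it with measured activity-versus-density curves for all three species alone, at fixed starch and harvest time. Raise the poor grower's density using partners' spent medium, starting at 1:40 to 1:10, ultrafiltered and verified enzyme-free. Check that different donors give one curve. Sum the curves at consortium counts and compare this with both the plain monoculture sum and your observation. Curves can still overpredict for rescued strains, so report any remaining deficit as an apparent drop in secretion.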